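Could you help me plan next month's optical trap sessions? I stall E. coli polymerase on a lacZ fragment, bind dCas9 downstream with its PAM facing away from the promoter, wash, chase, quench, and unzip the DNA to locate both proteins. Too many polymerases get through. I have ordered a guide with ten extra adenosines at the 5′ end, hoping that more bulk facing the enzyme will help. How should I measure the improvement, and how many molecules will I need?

Expect that guide to leak more. An unpaired tail probably helps the RNA peel from the DNA as polymerase rezips the bubble. Evidence is limited, so keep it as a control. Alongside it, test your original guide and one with a six-nucleotide 5′ inverted repeat, which strengthens the block by pairing with the displaced strand.

Fix chase time and GreB. Run a pilot, then budget about 100 collisions per guide to distinguish 40% from 60%, or 390 for 40% versus 50%, across several chambers.

In each chamber, record starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separately measure spontaneous loss of polymerase (r) and of dCas9 with each guide (d). After chasing, count the fraction with polymerase over 60 base pairs upstream of the target (U), and the fraction bare or with polymerase downstream (F). Then calculate:

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

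Score eviction followed by stalling as removal without read-through.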